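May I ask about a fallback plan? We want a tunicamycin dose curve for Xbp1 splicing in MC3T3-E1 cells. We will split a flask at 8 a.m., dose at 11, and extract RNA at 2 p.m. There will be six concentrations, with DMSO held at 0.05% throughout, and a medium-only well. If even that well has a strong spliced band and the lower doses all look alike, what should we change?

People usually blame the solvent, but DMSO cannot explain a band in a well that never receives any.

Consider instead how recently every well will have been manipulated. The steps that get cells ready can switch on their stress pathways, and the assay cannot tell who threw the switch. Those who put plasmids into primary blood vessel cells face a version of this, as the foreign DNA probably raises an immune alarm that suppresses the introduced gene.

In your experiment, the split is an unlisted treatment. It raises the floor of the curve and could bury the low-dose responses, leading you to overestimate how much tunicamycin is needed.

MC3T3-E1 cells splice Xbp1 substantially after a routine passage, with no drug at all. Your harvest falls on the peak, about six hours after plating, whereas by 24 hours splicing has returned to baseline. The trigger is uncertain, though it tracks cell spreading. Swapping trypsin for EDTA won't remove it, and plastic without tissue culture treatment only roughly halves it.

Move the split to the previous morning, giving at least 24 hours before dosing, and seed for subconfluence at harvest. Keep your doses and three-hour exposure for now. Report the spliced fraction for every well, and check the untreated one against a subconfluent culture undisturbed for two days. Allow longer recovery if yours is higher.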